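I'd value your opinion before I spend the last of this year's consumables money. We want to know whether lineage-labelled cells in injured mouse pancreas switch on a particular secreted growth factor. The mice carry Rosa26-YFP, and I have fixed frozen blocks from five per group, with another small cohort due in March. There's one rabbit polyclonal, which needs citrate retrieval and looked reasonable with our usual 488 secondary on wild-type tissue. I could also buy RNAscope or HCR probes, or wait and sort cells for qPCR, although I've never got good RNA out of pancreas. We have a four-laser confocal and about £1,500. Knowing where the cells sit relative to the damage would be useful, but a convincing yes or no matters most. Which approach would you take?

I would use RNAscope on the existing blocks, followed by anti-GFP staining to identify the lineage. A secreted protein can leave its source or bind to neighbours, so mRNA is better evidence of which cells make it, and you keep their position relative to the damage.

Get a quote first, because the kit, probe and controls could take your whole budget. If you cannot share a kit or use a core facility, HCR is cheaper and suits a reasonably abundant transcript. Order as many probe pairs as it allows.

Pilot on one injured and one uninjured block, using 10 to 14 micron sections with Ppib and dapB controls, since pancreatic RNA may have degraded before fixation. Put the target in far-red, away from residual YFP and the worst autofluorescence. Use chicken anti-GFP in green, titrating the protease to preserve its staining. Then score dots per lineage-labelled cell blind, treating each mouse as one replicate. A negative is convincing only if those cells retain Ppib and the probe works in a known expressing tissue.

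If the RNA is poor, perfuse the March cohort and fix promptly for about 24 hours. I would skip sorting and keep the polyclonal as supporting evidence, with a far-red secondary, because YFP can survive boiling in citrate and give you a false yes with your usual 488. Survival varies between labs, so check a retrieved section from your YFP mice without antibodies, beside a wild-type one.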